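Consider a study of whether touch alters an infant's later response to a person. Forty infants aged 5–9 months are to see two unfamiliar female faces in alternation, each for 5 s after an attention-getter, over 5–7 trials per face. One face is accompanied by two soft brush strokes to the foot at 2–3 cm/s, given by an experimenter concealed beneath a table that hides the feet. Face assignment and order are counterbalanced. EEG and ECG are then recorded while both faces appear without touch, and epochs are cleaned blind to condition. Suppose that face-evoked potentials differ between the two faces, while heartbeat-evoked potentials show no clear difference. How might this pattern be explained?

Let's sit where the infant sits. Something catches our eye, a woman appears for five seconds, and with one woman our foot is gently stroked. We can see neither brush nor experimenter, so her face is the obvious thing to connect with the feeling. Later, both faces return without touch.

Could brushing have changed how much we saw of her? To explain the result through familiarity alone, it would need to create a substantial, consistent viewing imbalance. But each trial starts by recapturing our gaze, the exposure is brief, and nothing visible competes with the screen. We get up to 25–35 seconds with each face, so an occasional downward glance should matter little. Looking times from video could confirm that.

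Are we still in a touched state during recording? Any immediate calming probably fades quickly, and whatever lingers applies to both faces. A face-specific difference needs a memory. Repeated viewing without touch may weaken that memory, but this would shrink the difference rather than create it.

The likeliest explanation is that brief pairing with touch changed how infants subsequently process that face, through learned salience, stronger encoding or expectation of touch. Counterbalancing excludes the faces' own features. Heartbeat-evoked potentials reflect cortical processing of cardiac signals, which need not change with visual learning, especially once stroking has stopped. They are also small and noisy in infants, so a subtle effect remains possible. We can conclude that touch altered later face processing without detectably altering cardiac interoception, though not that pleasantness specifically was responsible.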